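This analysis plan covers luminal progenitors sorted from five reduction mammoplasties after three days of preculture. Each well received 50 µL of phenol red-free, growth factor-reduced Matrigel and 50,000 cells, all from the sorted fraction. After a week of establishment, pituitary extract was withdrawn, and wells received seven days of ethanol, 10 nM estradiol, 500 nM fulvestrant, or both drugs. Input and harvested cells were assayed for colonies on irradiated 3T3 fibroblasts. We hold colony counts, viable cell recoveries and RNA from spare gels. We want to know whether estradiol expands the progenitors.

A comparison with vehicle can understate estradiol's effect when irradiated fibroblasts share the gel during treatment. They raise progenitor frequency themselves, so a rough doubling can shrink to a marginal gain. Our gels held only densely seeded progenitors. Fibroblasts entered at the colony assay, equally for all arms, so we will use the ordinary comparison with vehicle.

1. We will calculate each sample's frequency as colonies divided by epithelial cells plated, averaging technical replicates within each donor.
2. We will divide each donor's estradiol frequency by the matching vehicle frequency. We will analyze the log ratios and report their back-transformed mean and 95% confidence interval.
3. We will calculate absolute expansion as (final frequency × cells recovered) ÷ (input frequency × 50,000), because a higher frequency need not mean more progenitors.
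4. We will compare vehicle with input, expecting similar frequencies. A large rise would prompt a search for background stimulation.
5. We will check that fulvestrant abolishes any estradiol gain. If values fall below vehicle, we will examine viability and the fulvestrant-only arm, since residual estrogen in Matrigel and toxicity are both possible.
6. We will measure PGR, GREB1, H19 and ESR1 together in spare gels given 48 hours in phenol red-free medium with 5% charcoal-stripped serum, followed by 24 hours of estradiol or vehicle. We will add samples from treatment day seven where available. PGR usually rises, but flat PGR and TFF1 alone will not exclude a culture.

Evidence for these culture conditions is limited, and results vary among laboratories. We will therefore show every donor's response and controls, so that readers can judge whether the system behaved as expected. Our conclusions will apply to precultured normal luminal progenitors, and the primary estimate will be the estradiol-to-vehicle ratio as measured.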